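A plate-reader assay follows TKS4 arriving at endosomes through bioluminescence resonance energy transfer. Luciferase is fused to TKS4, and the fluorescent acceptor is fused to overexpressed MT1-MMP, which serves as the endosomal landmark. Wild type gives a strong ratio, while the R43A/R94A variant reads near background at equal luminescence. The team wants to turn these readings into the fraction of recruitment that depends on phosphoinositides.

The landmark, MT1-MMP, is itself a candidate recruiter of the PX domain. Let the background-corrected signal be S(L,P), where L and P indicate intact lipid binding and partner association. Provided signal tracks recruitment, the desired fraction is

f = 1 − S(0,1)/S(1,1).

A mutant lacking both activities supplies S(0,0) instead. That is near zero, so the calculated f approaches one however little lipids matter.

This happens with the relative TKS5. Its R42A substitution removes detectable lipid binding while largely preserving MT1-MMP association and recruitment, and R93A does the reverse.

To obtain S(0,1), make TKS4 R43A and R94A individually. Test each for lipid binding and MT1-MMP co-immunoprecipitation, as full-length protein and isolated domain. Enter a mutant in the numerator only if it loses lipid binding and keeps the association, as homology predicts for R43A. Hold donor and acceptor levels constant, then cross-check f by treating wild type with 6 µM SAR405 for 15 minutes to deplete endosomal PI3P. The answer applies at this MT1-MMP level, and lipids could matter more at endogenous levels.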